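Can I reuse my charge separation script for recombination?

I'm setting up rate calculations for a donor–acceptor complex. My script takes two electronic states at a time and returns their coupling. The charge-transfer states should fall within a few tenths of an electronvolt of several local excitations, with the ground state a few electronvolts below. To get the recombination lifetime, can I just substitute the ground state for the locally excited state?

A quick substitution could give you a seemingly definite lifetime that would be thousands of times longer under another scheme. Two-state and multistate fragment charge difference can disagree up to about a hundredfold on recombination couplings in a crowded donor–buckybowl complex, while staying within a few fold on separation. The rate goes as the square.

Your large gap offers no safety. If leaving out nearby states distorts the off-diagonal charge difference, the two-state formula multiplies that distortion by the gap. Reports from different labs are mixed, so run the comparison yourself.

Assemble the donor-minus-acceptor charge matrix for the ground state together with all low-lying excited states. Diagonalize it and separate the neutral eigenvectors, with eigenvalues around 0, from the charge-transfer ones, around ±2. Put the Hamiltonian in that basis and rediagonalize each block. What remains between blocks gives the multistate couplings. Do it again with a few additional states from the same output.

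If everything agrees, keep your script. Otherwise, although the multistate numbers might run low, begin with them and show all three lifetimes.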